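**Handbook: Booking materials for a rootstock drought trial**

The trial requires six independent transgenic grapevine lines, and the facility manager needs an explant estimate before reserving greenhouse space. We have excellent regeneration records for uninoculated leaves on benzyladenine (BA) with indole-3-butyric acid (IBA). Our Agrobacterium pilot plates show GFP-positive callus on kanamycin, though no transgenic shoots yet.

1. **Leave the existing percentages out of the estimate.** Neither ordinary regeneration nor glowing callus establishes that this medium can yield transgenic plants.
2. **Schedule a hormone screen using inoculated, selected explants.** Compare IBA with indole-3-acetic acid (IAA), because no amount of the former may substitute for the latter. Cover 0.1–0.5 mg/L auxin by 0.1 and 1.5–3.0 mg/L BA by 0.5, since the response can be narrow.
3. **Give priority to 2.5 mg/L BA with 0.4 mg/L IAA.** This is a tentative lead from one cultivar, so check it against nearby doses and our present recipe.
4. **Carry each mixture from preculture through shoot formation.** Shoot production is what needs testing. Count independent fluorescent shoots from about 150 explants per mixture, across batches and at least four plates.
5. **Book from confirmed plant yield.** Many shoots are lost, so count only rooted plants passing transgene PCR and Southern blotting with no vir signal. Even at an optimistic 2%, six lines take 300 explants on average, so order well beyond that.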